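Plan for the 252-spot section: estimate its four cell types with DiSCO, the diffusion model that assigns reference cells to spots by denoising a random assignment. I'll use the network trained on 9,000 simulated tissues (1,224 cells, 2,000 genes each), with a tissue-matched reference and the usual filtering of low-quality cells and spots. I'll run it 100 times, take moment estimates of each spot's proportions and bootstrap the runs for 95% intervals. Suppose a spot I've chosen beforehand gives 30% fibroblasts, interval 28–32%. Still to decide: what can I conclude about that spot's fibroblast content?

The thing to pin down is what varies between your 100 runs. The counts, reference and trained network stay fixed, and only the random starting assignment and sampling noise change. Bootstrapping those runs therefore tells you how precisely you have found the model's average answer. With 10,000 runs, the interval would shrink to roughly 29.8–30.2% without your learning anything more about the tissue.

That distinction is large here. A half-width of 2 percentage points implies a standard error of about 1 point, and so a run-to-run standard deviation of roughly 10 points. Individual runs would then range over something like 10–50%. If your section resembles the simulations in cell number, each spot holds only about five cells, so changing one cell's identity moves its proportion by about 20 points.

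There is also error that every run shares. Differences in capture between the reference and the spatial assay, RNA content per cell, spillover from neighbouring spots and mismatch between simulated and real tissue can all shift the answer consistently. A matched reference and quality filtering help, but the bootstrap sees none of what remains. A bias of just 2 points would cut coverage to about half, and errors of several points or more are entirely plausible for one spot. Choosing the spot beforehand avoids selection bias but leaves this problem intact.

You can conclude that DiSCO estimates about 30% fibroblasts, suggesting a substantial minority, with 28–32% describing only the Monte Carlo precision of that average. You cannot claim 95% confidence that the true content lies there, and such intervals will probably miss it far more often than 5% of the time. Report the spread of individual runs too, as uncalibrated model uncertainty. For an interval on the true proportion, calibrate errors against independent data of known composition, such as cell-resolved spatial measurements of similar tissue pooled into spots of your size.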